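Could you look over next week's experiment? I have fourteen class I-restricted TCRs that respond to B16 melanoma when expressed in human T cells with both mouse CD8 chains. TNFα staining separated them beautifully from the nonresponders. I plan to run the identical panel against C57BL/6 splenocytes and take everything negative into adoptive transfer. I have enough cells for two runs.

That quick screen could send a self-reactive TCR into your mice labeled as tumor-specific. Normal cells probably display less antigen than B16, so a receptor may trigger obvious degranulation with hardly any TNFα. The evidence is limited, but one extra antibody lets you check.

Build both runs around CD107a. Give all fourteen receptors and several irrelevant ones four conditions: medium, B16, fresh splenocytes and cultured splenocytes. Dye-label the spleen cells. Include a peptide dilution series with a matching TCR to establish where each readout fades.

Put fluorescent anti-human CD107a in at time zero, add brefeldin A plus monensin at hour one, and harvest for TNFα staining at hour five. Score live, unlabeled human cells expressing the mouse receptor and coreceptor.

Set each marker's threshold three negative-control standard deviations above the higher background, either medium or irrelevant TCRs on matched targets. Set aside anything crossing either threshold on splenocytes in both runs, confirming marginal cases by blocking class I. If the controls work, advance the double negatives, remembering that they could still recognize other organs.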